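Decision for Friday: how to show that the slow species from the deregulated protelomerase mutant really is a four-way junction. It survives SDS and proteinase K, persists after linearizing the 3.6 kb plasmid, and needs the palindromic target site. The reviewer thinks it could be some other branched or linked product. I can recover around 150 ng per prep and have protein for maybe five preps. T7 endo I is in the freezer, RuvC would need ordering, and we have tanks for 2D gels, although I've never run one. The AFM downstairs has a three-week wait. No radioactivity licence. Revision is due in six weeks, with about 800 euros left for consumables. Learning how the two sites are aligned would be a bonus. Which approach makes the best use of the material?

I'd use your T7 endo I on asymmetrically linearized material, and book the AFM now to count arms, because the digest alone may not satisfy the reviewer.

Cut 1.0 kb from the palindrome, then gel-purify without heating. Palindromic junctions from hyperactive TelA give mostly single arms, as if all four strands were cut, so yours may give mainly 1.0 and 2.6 kb. That fits a junction, but proves neither four arms nor alignment. Two-strand cleavage gives 3.6 kb, plus 2.0 and 5.2 kb if like arms were joined. That pair may be faint but is your strongest gel evidence, so confirm that it shifts predictably with a second restriction enzyme.

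Use 10 to 15 ng per lane with SYBR Gold. Spend one prep titrating 0.03 to 1 unit for ten minutes at 37 °C, stopping with EDTA, to see whether gentler digestion preserves two-arm products. Include mock and linear controls, since telomere resolution or cutting of the palindrome also gives single arms. Replicate with two more preps and reserve two for AFM. Skip RuvC and 2D gels.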